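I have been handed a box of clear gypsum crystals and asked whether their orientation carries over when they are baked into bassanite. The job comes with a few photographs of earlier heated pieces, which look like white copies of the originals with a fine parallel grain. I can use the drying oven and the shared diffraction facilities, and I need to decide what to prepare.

Even a millimetre or two of gypsum is enough to yield randomly oriented bassanite beneath an aligned skin. Apparently the water cannot get out, so the inside dissolves and recrystallizes. That means I cannot trust those photographs to represent the bulk, and turning up the oven fan will not help. Nor would X-ray rings rule out inheritance at the surface.

So my mortar has to come before my oven. I will take grains passing 35 µm, bake them for an hour at 130 °C, check for roughly 15.7% weight loss, and keep them under dry nitrogen. Then I will load carbon-coated grids from absolute ethanol and sample several grains by electron diffraction. I must be quick and index the patterns, or I could be studying anhydrite made by the beam. If porous grains that were once single crystals give single-crystal bassanite spots, I have support for inheritance.

I will also bake whole pieces for pole figures. I cannot quote a critical size, though, without measuring several thicknesses the same way.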